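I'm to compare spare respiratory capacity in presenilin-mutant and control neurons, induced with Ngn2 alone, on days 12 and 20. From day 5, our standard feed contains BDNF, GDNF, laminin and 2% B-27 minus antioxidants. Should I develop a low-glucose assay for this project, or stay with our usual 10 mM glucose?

Could our routine be too gentle? Effects that need a second input disappear when it's removed, as when anesthesia prevents astrocyte activation from sensitising rats, probably by removing touch and movement. In these neurons, complete B-27 can erase the mutant's shortfall, probably by soaking up oxidative stress.

That requires the supplement's antioxidants, though, and ours has none. Low glucose isn't needed on top. Our schedule also reaches day 20, which Ngn2 alone may require, versus day 12 with miR-9/9* and miR-124. Other labs get mixed results, so this run will check whether our lines show the deficit. I'll keep our feed and assay in 10 mM glucose.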